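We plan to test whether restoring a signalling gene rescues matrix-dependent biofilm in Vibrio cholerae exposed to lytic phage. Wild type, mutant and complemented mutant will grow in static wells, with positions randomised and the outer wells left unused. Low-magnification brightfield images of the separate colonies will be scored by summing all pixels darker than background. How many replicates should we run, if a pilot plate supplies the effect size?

Edge evaporation is the usual concern, but the empty border and random layout keep it from favouring any strain.

The weaker link is that the score names a material from its silhouette. Unrelated things can share a silhouette, and they are then added to the total. In bone grafts, round holes pass for fat cells even when they hold no fat, probably because they are pockets of leftover implant gel.

The corresponding impostor here is known from observation. After phage lysis, matrix-deficient strains can gather into large aggregates that need no matrix, whereas wild type does not. The mutant's score can therefore be inflated, perhaps leaving little apparent defect to rescue. The pilot could then call for needlessly many replicates, and these would only measure the wrong difference more precisely.

Settle the segmentation before the sample size. Add to the pilot a strain deleted for essential matrix synthesis genes, with and without phage, for the full duration. Choose an upper area limit that rejects its aggregates but keeps mature wild-type colonies, and use it for every strain. In wells withheld from tuning, the infected deletion strain should score almost nothing. Confirm the ranking with a matrix stain, and then calculate replicates from the filtered difference and variance.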